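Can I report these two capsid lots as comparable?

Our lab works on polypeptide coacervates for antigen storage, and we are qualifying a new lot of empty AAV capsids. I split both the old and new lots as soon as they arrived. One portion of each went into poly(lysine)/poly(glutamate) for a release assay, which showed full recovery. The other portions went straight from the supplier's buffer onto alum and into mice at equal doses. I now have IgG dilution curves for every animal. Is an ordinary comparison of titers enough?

Yes, the ordinary comparison answers your question.

Extra caution is needed when the injected particles have been recovered from poly(lysine)/poly(glutamate) coacervates. With alum, you should then expect less IgG than free particles give, however good the recovery looks, possibly because leftover polypeptides hide epitopes or compete for the adjuvant. You split your lots before adding any polymer, and the mice received the untouched portions. Neither polypeptides nor release solution reached them, so there is no reason to predict that deficit or add polymer control groups.

Calculate each animal's titer against the same native capsid preparation, using one cutoff throughout. Take logarithms, find the difference in group means, new minus old, and calculate a Welch confidence interval. Back-transform to obtain the ratio of geometric mean titers and its limits. Call the lots comparable if the interval lies within the acceptance range you set beforehand. A nonsignificant difference alone is not enough.

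State that the conclusion concerns the lots as supplied, since those are what you injected.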